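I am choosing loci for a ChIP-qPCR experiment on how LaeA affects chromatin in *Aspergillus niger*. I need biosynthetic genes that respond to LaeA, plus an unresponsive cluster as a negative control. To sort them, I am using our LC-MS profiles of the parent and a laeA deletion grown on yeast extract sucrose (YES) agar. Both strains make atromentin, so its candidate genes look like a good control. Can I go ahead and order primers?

Hold the order until you have repeated the profiles on Czapek yeast autolysate (CYA) agar. Atromentin does require LaeA on CYA, and so do asperrubrol and JBIR86. YES removes that requirement for reasons nobody yet knows. Your proposed control may thus be one of your best targets, and your target list is probably too short.

1. Culture the parent, the deletion and a complemented strain on CYA for one week at 25 °C in darkness, then extract and analyze them as before.
2. Tabulate mutant-to-parent peak ratios, with separate columns for CYA and YES.
3. Take targets from pathways whose products fall on CYA and return with complementation.
4. Take candidate controls from pathways whose products are present and unchanged on both media. Absence from both strains tells you nothing about dependence.
5. Check transcript levels for your candidates, and harvest chromatin under those same CYA conditions.

Record the pH too. The deletion acidifies its surroundings poorly, so a lost product could be an indirect effect that has nothing to do with chromatin at that locus.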